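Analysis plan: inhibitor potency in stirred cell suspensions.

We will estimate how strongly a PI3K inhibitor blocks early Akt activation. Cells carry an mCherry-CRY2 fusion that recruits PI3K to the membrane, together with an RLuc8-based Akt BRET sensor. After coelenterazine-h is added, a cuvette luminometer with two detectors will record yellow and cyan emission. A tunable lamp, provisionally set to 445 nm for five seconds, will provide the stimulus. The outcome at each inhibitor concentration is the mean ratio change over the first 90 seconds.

The 90-second outcome window falls inside the period in which the provisional stimulus can distort the reporter. Light near 440 nm reversibly reduces RLuc8/coelenterazine-h output, with recovery taking up to about two minutes. Fractional losses of c in cyan and y in yellow multiply the ratio by (1 − y)/(1 − c). Since cyan suffers more, a fully inhibited sample could appear to retain Akt activity. We will therefore proceed as follows.

1. We will replace the provisional stimulus with a single 100 ms pulse at 490 nm, using a bandwidth that excludes the region around 440 nm. This is the main safeguard, since CRY2 can still be activated away from its absorption peak.

2. We will set the dose, calculated as irradiance times duration, before testing the inhibitor. Starting near 55 µW/cm², we will pulse samples in the cuvette and promptly image aliquots. The lowest dose that reliably shifts mCherry from cytoplasm to membrane will be used throughout. Focusing will rely only on the red tag, so that inspection does not itself activate CRY2.

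3. Every session will include cells expressing the sensor without CRY2, given substrate and the identical pulse. Their ratio must remain within baseline noise. Dark cuvettes cannot serve this purpose because their reporter is never illuminated.

4. We will plot each detector's trace before calculating ratios. A sudden cyan drop that resolves within two minutes will be flagged and judged against the control lacking CRY2, because real energy transfer also reduces cyan.

5. If light near 440 nm proves unavoidable, we will minimize its dose, time recovery in that control, and discard the affected readings at every concentration. This may require a later outcome window.

The wavelength choice rests on limited evidence from HeLa cells and is not an established optimum. Steps 2 and 3 will verify it in our luminometer and will be repeated if the luciferase, substrate, or photoreceptor changes.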